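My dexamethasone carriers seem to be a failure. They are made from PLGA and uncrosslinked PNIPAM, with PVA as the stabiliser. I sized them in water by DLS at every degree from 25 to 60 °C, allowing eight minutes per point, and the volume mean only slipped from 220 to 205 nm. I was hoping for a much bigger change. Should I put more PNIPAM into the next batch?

Stepping patiently upwards assumes one equilibrium size per temperature, but uncrosslinked PNIPAM particles end up larger the more slowly they cross their transition. Longer holds in water won't undo that, so your programme may have masked a strong response.

Before reformulating, reset at 25 °C and measure. Then heat uninterrupted to 60 °C, at 10 °C/min or faster, wait about 30 seconds and remeasure. Quote 100 × (1 − hot diameter/cold diameter) alongside the sample's actual heating rate. Keep your degree-by-degree run only for identifying the transition temperature.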